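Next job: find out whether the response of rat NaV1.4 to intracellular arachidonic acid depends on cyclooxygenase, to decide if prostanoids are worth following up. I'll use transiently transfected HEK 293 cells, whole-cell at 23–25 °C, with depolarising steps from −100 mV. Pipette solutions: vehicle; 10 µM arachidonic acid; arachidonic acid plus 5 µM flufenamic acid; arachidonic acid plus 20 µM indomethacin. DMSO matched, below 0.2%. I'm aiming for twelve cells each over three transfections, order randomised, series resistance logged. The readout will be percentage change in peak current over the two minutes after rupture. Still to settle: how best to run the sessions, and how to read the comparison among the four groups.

Run all four groups interleaved daily, blinded, with fresh arachidonic acid, fixed pulse timing and a preset series-resistance cutoff. Compare arachidonic acid with vehicle first, then each inhibitor group with arachidonic acid alone, blocking by transfection. If both inhibitors return the response towards vehicle, pursue prostanoids. Persistence with both argues against cyclooxygenase, and a split result is inconclusive.

Could the inhibitors mask a response by blocking sodium channels themselves? Substantial block generally needs concentrations well above these, roughly 100 µM or more for flufenamate, and holding at −100 mV limits inactivated-state binding. Block would also deepen any fall in current. Agreement between two chemically different inhibitors therefore justifies the follow-up.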